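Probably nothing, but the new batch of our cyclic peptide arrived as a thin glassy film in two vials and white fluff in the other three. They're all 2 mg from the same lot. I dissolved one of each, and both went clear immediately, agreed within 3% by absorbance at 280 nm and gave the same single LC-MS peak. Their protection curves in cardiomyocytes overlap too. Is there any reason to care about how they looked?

No, not with those results. You've shown that both forms dissolve readily and match in amount, identity and activity, so treat all five vials as the same material.

The difference almost certainly comes from freeze-drying. A solution that stays frozen throughout leaves a porous fluff, while one that softens or melts slightly collapses into a glassy film. Position in the dryer or a little leftover acetonitrile is enough to produce both within one lot.

Keep the unopened vials sealed with desiccant at −20 °C or below, and let them reach room temperature before opening. When you dissolve the remaining glassy one, run the solvent around the walls, since a clear film is easy to miss.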